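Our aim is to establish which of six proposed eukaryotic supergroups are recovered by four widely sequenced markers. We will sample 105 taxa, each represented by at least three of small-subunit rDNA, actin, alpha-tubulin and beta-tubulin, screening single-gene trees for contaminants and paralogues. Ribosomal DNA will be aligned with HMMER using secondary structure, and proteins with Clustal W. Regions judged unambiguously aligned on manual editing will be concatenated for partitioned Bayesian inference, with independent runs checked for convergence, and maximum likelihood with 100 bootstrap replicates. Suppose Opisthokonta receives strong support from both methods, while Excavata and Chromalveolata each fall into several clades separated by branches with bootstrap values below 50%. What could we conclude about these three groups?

What matters is whether the branches splitting each group are well supported, and below 50% they are not. Manual masking is subjective, and a different mask could easily rearrange such weak branches. To change your conclusion, though, it would have to erase strong support for Opisthokonta or create strong support elsewhere. That is unlikely, since actin and tubulins align readily and the disputed positions will mostly be variable rDNA with little dependable deep signal.

Long-branch attraction could also scatter fast-evolving taxa, particularly among the excavates. That is plausible with these markers and is another reason not to interpret the fragments' positions, but it doesn't alter your account of which groups were recovered.

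You could conclude that these four markers robustly recover Opisthokonta with your taxon sampling, but do not recover Excavata or Chromalveolata. The monophyly of those two remains unresolved, because weakly supported separation cannot distinguish an artificial group from a real one for which the genes retain too little signal. Report any well-supported subclades individually. To claim that the data reject either group, you would need to compare constrained and unconstrained trees, for example with an approximately unbiased test.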